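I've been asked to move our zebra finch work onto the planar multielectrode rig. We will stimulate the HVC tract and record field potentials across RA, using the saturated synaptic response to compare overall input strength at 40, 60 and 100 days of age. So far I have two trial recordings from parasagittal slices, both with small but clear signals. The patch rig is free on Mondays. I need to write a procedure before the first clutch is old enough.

Changing the recording instrument doesn't change the route the signal takes. Any axon cut between the stimulation site and RA contributes nothing to the field. I can't assume the tract stays parasagittal just because its two ends are similarly lateral, and my clear signals show only that some fibers survived. If older brains lose a greater share, I could mistake that for pruning.

I'll make a block with a face sloping about 26°. After bisecting the brain, I'll glue each half on by its midline surface, dorsal side toward the bottom, and section at 300 µm. I want the slice richest in RA and incoming fibers, stimulated roughly 1 mm dorsal to the nucleus.

There is little firm evidence behind 26°, and field size also depends on electrode contact. I'll therefore use Mondays to compare maximal whole-cell currents in flat and angled halves of pilot brains. Bigger maxima with comparable single-fiber responses would indicate better preservation. Failing that, I'll recheck the block's direction and try adjacent angles before standardizing the cut.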